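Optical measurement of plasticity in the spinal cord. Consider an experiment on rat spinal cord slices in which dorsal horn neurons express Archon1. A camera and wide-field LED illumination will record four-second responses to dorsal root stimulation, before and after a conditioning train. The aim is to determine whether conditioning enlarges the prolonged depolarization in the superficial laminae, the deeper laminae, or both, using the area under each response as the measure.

An area measurement accumulates any baseline error over the whole integration window. Wide-field Archon1 recordings of mouse cortical slices fade by some 4–5% within three seconds, at least with one optical arrangement. That figure need not apply to rat spinal cord or to longer sweeps, but it is good reason to measure the drift. Photostability figures from isolated, laser-lit cells cannot be assumed to supply the answer.

At each stage of the experiment, acquire the evoked sweep, E, and two sweeps without root stimulation, U1 and U2. All three must share their field, duration and illumination. For each lamina, report U1's starting brightness, F0, its absolute decline, and that decline as a percentage of F0.

The response area is the integral of (E − U1)/F0. The integral of (U2 − U1)/F0 over the same window estimates the error of the correction. Because U2 involves no stimulus, this estimate excludes evoked changes in the tissue's own optical properties and any slow decay of the indicator's response.

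Retain the optical protocol for laminae in which the change after conditioning is much greater than the error areas at both stages. In the remaining laminae, test for potentiation with field recordings.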